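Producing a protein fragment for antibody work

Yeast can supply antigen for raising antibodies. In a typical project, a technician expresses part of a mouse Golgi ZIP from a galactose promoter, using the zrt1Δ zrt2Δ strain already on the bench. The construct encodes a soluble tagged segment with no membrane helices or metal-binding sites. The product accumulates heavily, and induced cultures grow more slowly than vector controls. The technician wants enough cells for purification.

The usual response is to blame expression burden and ease the induction, a reading that can miss real transport by an intact ER or Golgi ZIP. Such proteins may slow even uptake-deficient yeast through excess cytosolic zinc, which is best tested by rescue with the permeant chelator TPEN.

This construct, however, has no membrane helices and cannot carry zinc out of an organelle. Burden is therefore the sensible reading. Grow the culture to a useful density in raffinose, induce briefly with galactose, and choose the harvest time that gives the most soluble product.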